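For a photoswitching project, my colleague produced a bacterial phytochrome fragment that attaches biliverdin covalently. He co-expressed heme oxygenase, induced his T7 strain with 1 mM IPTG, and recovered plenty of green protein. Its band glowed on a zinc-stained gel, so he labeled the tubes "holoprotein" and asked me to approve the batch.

I would hold off, because color and zinc staining show only that some chains carry pigment. Heavy induction may produce protein faster than cells supply biliverdin, leaving most chains empty. He should run denaturing intact-protein LC-MS, sum across both forms, and divide the deconvoluted intensity of the loaded form (+583 Da) by their total, assuming similar ionization. Next he should try tenfold less IPTG, incubate the better-loaded batch with tenfold excess biliverdin, repurify and remeasure. This advice rests on limited experience with smURFP, so his protein and promoter need their own titration.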